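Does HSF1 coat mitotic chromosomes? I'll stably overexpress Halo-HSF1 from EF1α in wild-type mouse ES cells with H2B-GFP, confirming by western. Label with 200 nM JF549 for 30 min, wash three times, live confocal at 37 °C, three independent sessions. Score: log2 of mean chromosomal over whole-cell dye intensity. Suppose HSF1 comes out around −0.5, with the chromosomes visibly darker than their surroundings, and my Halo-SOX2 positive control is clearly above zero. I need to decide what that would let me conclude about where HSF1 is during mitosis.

A log2 score of −0.5 means that the chromosomal region has about 70% of the whole-cell mean intensity. Because the cells are alive, fixation cannot have stripped the factor from chromatin, and the SOX2 result shows that the labelling, imaging and segmentation can detect coating.

One concern is that the fluorescence might not represent intact HSF1. Free dye or cleaved HaloTag would add diffuse signal, but would have to make up most of the fluorescence to hide strong enrichment. That is unlikely after three washes if the western shows predominantly full-length fusion. Interference by the tag is possible, although the same tag leaves SOX2 able to coat, and nothing here points to it.

A second concern is that overexpression could saturate binding sites and swamp them with free protein. Coating, however, reflects abundant, largely nonspecific chromatin contacts that are hard to saturate. Unstressed HSF1 is also mostly held in a form that binds DNA weakly, so a low score is reasonable. Similar scores in dim and bright cells would further weaken this concern.

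The remaining issue is the reach of the measurement. Condensed chromatin displaces some soluble protein, and blur brings in light from the surroundings, so 70% is not a bound fraction. A small population at specific promoters would barely move the average. This limits claims about individual sites without affecting the answer about coating.

The result would support the conclusion that Halo-HSF1 does not coat mitotic chromosomes in unstressed mouse ES cells. It is relatively depleted from them and lies mainly in the surrounding mitotic cytoplasm, with endogenous HSF1 likely to behave similarly. Whether a minority stays bound at particular loci is a separate question, best addressed by CUT&Tag or a similar assay on purified mitotic cells.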